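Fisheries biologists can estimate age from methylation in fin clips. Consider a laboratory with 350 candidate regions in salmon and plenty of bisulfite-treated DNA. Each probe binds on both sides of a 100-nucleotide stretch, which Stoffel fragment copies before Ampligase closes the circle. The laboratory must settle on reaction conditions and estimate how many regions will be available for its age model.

The telling detail is Stoffel gap filling on converted DNA, where extra dNTP can reduce insert yield. Polymerase Km is a poor guide because correct circles compete with empty and chimeric ones. Begin with 5–50 nM dNTPs and fill for 16 hours near 50 °C. Evidence is limited and laboratories disagree, so sequence a pilot that also includes 500 nM. Among conditions giving a high fraction of insert-containing reads, keep the one covering the most regions. Build the age model expecting only about half of an unbalanced panel to be usable.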